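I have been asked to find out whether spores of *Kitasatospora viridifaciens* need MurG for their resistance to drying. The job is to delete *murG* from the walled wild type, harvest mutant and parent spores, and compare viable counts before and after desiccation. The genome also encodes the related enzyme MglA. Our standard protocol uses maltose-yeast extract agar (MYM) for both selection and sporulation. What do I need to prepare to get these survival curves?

Everything depends on having the mutant, and the standard protocol won't give it to me. Selection on MYM yields no *murG* deletions in this strain. I could repeat it for months and wrongly report that the gene is essential and there are no spores to test. Yet the deletion can be recovered on high-sucrose L-phase medium (LPMA), and the resulting strain develops and sporulates on MYM like its parent.

So I need two kinds of plate. I'll make LPMA to the full recipe, horse serum included, as I can't assume sucrose would do the job alone. I'm not sure which construction step needs it, so selection and all restreaking will stay on LPMA until sensitive PCR finds no intact *murG*.

Then mutant and parent can go onto MYM together for about a week. I'll harvest both at the same age and divide viable counts after drying by counts before. Normal-looking colonies won't settle the question, given that this mutant is more sensitive to penicillin and ampicillin.

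I'll order the serum today and start construction on LPMA.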